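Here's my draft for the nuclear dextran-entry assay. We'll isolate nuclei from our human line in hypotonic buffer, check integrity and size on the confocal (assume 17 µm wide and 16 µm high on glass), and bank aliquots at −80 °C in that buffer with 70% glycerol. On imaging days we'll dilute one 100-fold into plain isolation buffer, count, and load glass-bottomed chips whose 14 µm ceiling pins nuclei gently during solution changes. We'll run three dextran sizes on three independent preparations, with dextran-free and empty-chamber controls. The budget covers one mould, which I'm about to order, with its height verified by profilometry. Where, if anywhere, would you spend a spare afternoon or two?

A nucleus in this plan is measured while fresh, then sits in 70% glycerol, cools to −80 °C, waits for days or weeks, warms up and abruptly returns to dilute buffer. Only then does it meet the ceiling. Is it still 16 µm high?

Bursting on dilution would be the obvious worry for a whole cell, but glycerol passes readily through nuclear pores, so the osmotic imbalance should be brief. The remaining 0.7% will barely affect viscosity or dextran diffusion. Any nuclei lost along the way are allowed for by counting after dilution.

Size is less certain. It depends on chromatin swelling against the lamina, and a long stay in concentrated glycerol changes hydration and may compact the chromatin or let soluble contents escape. The nucleus might recover completely in plain buffer, but nothing in the draft establishes that it does.

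Now it enters the chip, where just 2 µm of compression is meant to hold it. If it has lost an eighth of its height, the grip is gone, and the first solution change can carry it away. Those left behind would be the largest, possibly an unrepresentative group. Profilometry would confirm only that the mould matches the drawing, while the three preparations would all share the same storage history. The dextran-free and empty-chamber controls take care of background, but come too late to protect your only mould.

I would hold the order and spend the afternoons taking one preparation through the real sequence. Measure it fresh, bank it for several days, then thaw and dilute it as planned. After the usual counting and loading delay, measure heights on glass by confocal, including a large, normally excluded dextran so that you size the intact nuclei.

If most remain near 16 µm, order the 14 µm mould. If they settle at another height, set the ceiling about 2 µm below that. If they are mostly leaky or too variable for one ceiling, use fresh nuclei and size the mould for those.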